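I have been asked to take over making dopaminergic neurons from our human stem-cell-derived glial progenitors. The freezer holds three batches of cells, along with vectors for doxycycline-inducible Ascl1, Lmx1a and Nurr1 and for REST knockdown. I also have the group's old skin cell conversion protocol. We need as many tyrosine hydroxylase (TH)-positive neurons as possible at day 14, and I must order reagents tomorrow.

My first instinct is to copy the old recipe, NDiff227 with CHIR99021, SB431542, LDN193189, Noggin and valproate. But the starting cell should decide the medium, and with glial progenitors that choice could cost me about nine-tenths of my TH cells. Both the base and the additives matter, especially CHIR99021, so I will order Neurobasal and B27 and skip all five additives.

I will start 2 µg/mL doxycycline in glial medium the day after transduction and never withdraw it. On day 3, I will move to B27/Neurobasal with the customary 2 ng/mL GDNF, 10 ng/mL NT-3, 2 µM LM22A-4 and 0.5 mM dibutyryl-cAMP.

How will I know it worked? TAU can look equally good in a poor medium, so I need TH counts per well and per TAU-positive neuron. DDC staining and potassium-evoked dopamine release around day 21 will check identity. Leftover glia will keep dividing, so I need Ki67 and GFAP antibodies too.

The evidence is thin, so I will borrow the old reagents and test both bases with full cocktail, no CHIR99021 and no cocktail in each batch.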